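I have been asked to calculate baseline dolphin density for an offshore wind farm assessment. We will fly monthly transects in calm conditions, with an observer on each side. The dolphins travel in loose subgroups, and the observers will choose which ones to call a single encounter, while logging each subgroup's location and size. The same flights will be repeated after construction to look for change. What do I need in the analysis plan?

My instinct is to fit a detection curve to the encounters, but an encounter here is partly an observer's decision. Tuna spotters working this way report fewer, bigger sightings far from the aircraft, with about as many schools and as much biomass as close in. They seem to divide clusters near the track and merge those farther off. If grouping alone thinned out our encounters, dividing the count by a fitted probability of two thirds would inflate it by half.

Dolphins are less conspicuous than big surface schools and could well be missed at range, so I need our own data to decide. The essential plots are total subgroups and total dolphins in equal distance bands, using each subgroup's location. No reshuffling of encounters can alter those sums. Beside them I will plot encounters and subgroups per encounter, with intervals from resampling whole transects.

If the sums drop, I will use a narrower range or model detection. If encounters drop but the intervals leave no room for a meaningful loss of dolphins or subgroups, I will begin with a strip covering that range. I would choose it as a practical way to track change, without counting on a gain in accuracy. The calculation is dolphins counted divided by 2wL, for half-width w and track length L.

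I need a fixed rule at the edge, so an encounter will count in full if any subgroup is inside. The share of animals that this brings in from outside must stay similar before and after construction. I will also halve w and check that the pattern across surveys holds.

Even perfectly level sums say nothing about how many dolphins were submerged or otherwise unseen. Absolute density would need separate information on that.

I will put the plots of totals first in the plan and, if they are level, deliver the baseline as a relative index of dolphins recorded per square kilometre.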